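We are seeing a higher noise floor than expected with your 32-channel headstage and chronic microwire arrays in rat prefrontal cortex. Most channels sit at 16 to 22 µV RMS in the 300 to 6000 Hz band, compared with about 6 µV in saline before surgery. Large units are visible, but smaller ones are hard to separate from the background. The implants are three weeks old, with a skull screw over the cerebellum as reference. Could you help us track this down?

Much of that rise is probably normal, since tissue adds background spiking and encapsulation raises impedance. The fixable part is most likely muscle activity on the cerebellar reference.

1. Subtract the median of the good channels. If noise falls substantially, it is shared, so keep that setting or reference to a quiet microwire.
2. Compare rest with chewing and movement. Bursts suggest muscle or cable noise, so secure the tether and check ground and reference connections.
3. Inspect the spectrum. For narrow peaks, switch off nearby equipment in turn.
4. Measure impedance at 1 kHz. If noisy channels read unusually high, clean and reseat the connector.

Reaching 10 to 15 µV would be good. If nothing helps, retest the headstage with inputs grounded. A reading within specification points to tissue and electrodes, so treat small spikes as multiunit activity.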